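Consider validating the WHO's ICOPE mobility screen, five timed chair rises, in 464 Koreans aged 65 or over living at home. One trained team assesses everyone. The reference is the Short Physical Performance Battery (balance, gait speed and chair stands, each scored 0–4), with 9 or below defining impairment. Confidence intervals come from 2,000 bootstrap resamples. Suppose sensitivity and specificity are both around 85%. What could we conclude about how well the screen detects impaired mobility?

At face value, we would conclude that the screen detects about 85% of people with impaired mobility and correctly clears about 85% of the rest. However, the same five chair rises supply a third of the reference score, so we must ask how much agreement is built in.

Anyone who fails the screen's usual 14-second limit scores at most 2 on the battery's chair component, assuming a similar performance. Their total is then capped at 10, and losing just one more point makes them impaired. A fast riser must lose three points elsewhere. The shared task therefore strongly influences classification, tending to raise both sensitivity and specificity. Bootstrapping cannot correct this, because every resample contains the same overlap.

We could gauge the effect by reanalysing against balance and gait alone, or preferably against a separate measure such as a 400-metre walk. As it stands, we can conclude that the screen agrees well with a battery that contains it, but 85% probably overstates its accuracy for independently assessed mobility impairment.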